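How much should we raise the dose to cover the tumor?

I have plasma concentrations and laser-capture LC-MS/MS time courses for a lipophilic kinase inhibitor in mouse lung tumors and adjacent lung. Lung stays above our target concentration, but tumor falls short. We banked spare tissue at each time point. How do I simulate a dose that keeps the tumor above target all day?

Most people would fit those curves and scale up the dose. However, the shortfall could be drug missed during microdissection, which varies by tissue and escapes standards added at extraction. Tumor might even exceed lung.

Assay homogenates of your banked lung and trimmed tumors first. For each tissue, fit both sample types together with dC/dt = k × (R × Cplasma − C), where k is the equilibration rate constant and R the tissue-to-plasma coefficient. Predict homogenates as C and captured samples as f × C, estimating relative recovery f per tissue. Simulate doses from C, including parameter uncertainty.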